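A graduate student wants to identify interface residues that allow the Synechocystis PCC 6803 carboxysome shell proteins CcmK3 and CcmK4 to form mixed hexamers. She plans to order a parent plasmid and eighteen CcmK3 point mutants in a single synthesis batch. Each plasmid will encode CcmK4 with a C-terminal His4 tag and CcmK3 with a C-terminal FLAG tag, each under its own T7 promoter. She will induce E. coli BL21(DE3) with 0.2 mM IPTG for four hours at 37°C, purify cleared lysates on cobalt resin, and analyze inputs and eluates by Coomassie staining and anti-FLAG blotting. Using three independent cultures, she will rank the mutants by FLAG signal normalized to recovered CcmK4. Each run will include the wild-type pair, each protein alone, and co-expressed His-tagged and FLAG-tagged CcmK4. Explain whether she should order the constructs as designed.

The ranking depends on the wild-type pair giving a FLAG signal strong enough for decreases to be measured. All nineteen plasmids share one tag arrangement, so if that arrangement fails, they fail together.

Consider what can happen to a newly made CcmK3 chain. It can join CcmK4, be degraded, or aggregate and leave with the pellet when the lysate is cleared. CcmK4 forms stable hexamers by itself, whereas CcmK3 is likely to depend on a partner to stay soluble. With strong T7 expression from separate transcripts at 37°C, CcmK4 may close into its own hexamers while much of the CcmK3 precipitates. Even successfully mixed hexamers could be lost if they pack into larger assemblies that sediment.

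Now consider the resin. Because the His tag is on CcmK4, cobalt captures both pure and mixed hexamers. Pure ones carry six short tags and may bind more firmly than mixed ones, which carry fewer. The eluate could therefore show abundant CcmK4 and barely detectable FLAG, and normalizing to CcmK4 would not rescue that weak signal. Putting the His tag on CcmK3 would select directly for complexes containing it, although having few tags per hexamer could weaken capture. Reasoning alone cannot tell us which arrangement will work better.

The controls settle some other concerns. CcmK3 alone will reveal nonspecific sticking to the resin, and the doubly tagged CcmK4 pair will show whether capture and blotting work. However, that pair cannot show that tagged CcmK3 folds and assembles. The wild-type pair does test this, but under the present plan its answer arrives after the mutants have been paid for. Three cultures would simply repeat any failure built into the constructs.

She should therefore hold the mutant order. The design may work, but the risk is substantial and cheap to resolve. The remaining question is which end of each protein should carry its tag. Exchanging His and FLAG would leave both C-termini modified, so if an extension there invites proteolysis or hinders mixing, both versions would suffer. These subunits are small and tightly packed, and nothing in the plan establishes that either tolerates a tag at that end when paired with the other.

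She should first make four wild-type parents, with His4 at either end of CcmK4 and FLAG at either end of CcmK3. Keeping the soluble CcmK4 as bait lets her compare positions directly under her planned conditions. She should inspect the bait for extra bands or poor recovery, and blot the pellets so that aggregation is not mistaken for failure to associate. The best parent is the one giving intact, abundant CcmK4 and the strongest specific FLAG signal, even if her original also gives a detectable band, because ranking needs room for partial losses. She should order the eighteen mutants in that arrangement.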